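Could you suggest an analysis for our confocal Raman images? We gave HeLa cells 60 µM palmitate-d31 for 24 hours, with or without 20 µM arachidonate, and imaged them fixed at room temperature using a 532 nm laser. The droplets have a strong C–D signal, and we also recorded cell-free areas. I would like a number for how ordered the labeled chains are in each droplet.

Build your scale from two phospholipids, DPPC-d62 and unlabeled DOPC, even though droplets hold mostly neutral lipid. Palmitic acid-d31 in oleic acid seems the closer model, but changing its proportions fails to recover the narrow, low-wavenumber band of palmitate-loaded droplets.

1. Combine the phospholipids in chloroform at x = DOPC/DPPC-d62 from 0 to 8, in steps of 0.5. Dry them on calcium fluoride.
2. Record about ten positions per spot at room temperature. Check that they agree and that the series overlays droplets from both treatments.
3. Crop to 2000–2300 cm⁻¹, remove the slope and normalize. Regress each wavenumber's intensity on x with piecewise cubic Hermite polynomials, using knots at 0, 2, 4, 6 and 8, to obtain y(x).
4. Mask weak pixels and fit the rest to αy(x) + βb + γν + δ, where b is your cell-free spectrum, ν is wavenumber, and α and β are nonnegative.

Your order index is x. Expect values near zero with palmitate alone and higher ones with arachidonate. Report droplets peaking below pure DPPC-d62 as out of range.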